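A vanishing yeast protein can reappear when the vacuolar protease gene PEP4 is deleted, yet show no sign of entering the vacuole. The deletion possibly also changes the nutrient signals that mark it for destruction.

Starved Zymomonas bacteria lacking ATP synthase's catalytic part gain no ATP from an acid pulse. For unknown reasons, they also respond poorly to glucose, which needs no synthase. In both cases, one function risks getting the credit for a wider disturbance.

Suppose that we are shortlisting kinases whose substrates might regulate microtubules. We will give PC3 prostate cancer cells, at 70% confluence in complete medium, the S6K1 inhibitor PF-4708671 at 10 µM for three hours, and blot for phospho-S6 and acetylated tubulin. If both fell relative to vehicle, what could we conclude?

This inference also trusts one intervention to change one thing. Because functions share machinery, unmeasured changes can be charged to the intended target.

| Tool | Intended loss | Other change |
|---|---|---|
| PEP4 deletion | Vacuolar digestion | Possibly signalling |
| Synthase deletion | One ATP source | Other sources weakened |
| PF-4708671 | S6K1 catalysis | More Thr389 phosphorylation on S6K1 |

We could therefore overrate catalysis and hunt for a substrate that doesn't exist.

Whereas stress lowers both S6K1 activity and Thr389 phosphorylation, this drug drives them apart. It neither mimics stress nor necessarily spares non-catalytic functions. A fall in acetylation is expected in PC3 cells, possibly because dephosphorylated S6K1 supports it. Conclude only that acetylation is drug-sensitive. Before seeking substrates, blot phospho-Thr389 and total S6K1, test the drug in S6K1-depleted cells, and compare rescue by wild-type, kinase-dead, non-phosphorylatable and phosphomimetic S6K1.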